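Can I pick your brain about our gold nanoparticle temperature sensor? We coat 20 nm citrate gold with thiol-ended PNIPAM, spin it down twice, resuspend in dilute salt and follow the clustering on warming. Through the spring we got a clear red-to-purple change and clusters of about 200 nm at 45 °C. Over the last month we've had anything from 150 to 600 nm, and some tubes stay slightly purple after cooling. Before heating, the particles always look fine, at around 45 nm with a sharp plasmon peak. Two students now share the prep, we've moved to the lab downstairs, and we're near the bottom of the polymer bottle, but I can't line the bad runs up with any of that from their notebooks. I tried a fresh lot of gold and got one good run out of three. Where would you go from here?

My best bet is marginal, variable polymer coverage. Thinly coated gold can look fine cold, but the cores get close enough to stick when PNIPAM collapses, giving large clusters and lingering purple. Fresh gold failing twice makes the gold an unlikely culprit.

I'd consider these causes, in order:

- The polymer's thiols may have oxidised with repeated opening, making grafting sensitive to small handling differences. Use fresh polymer, stored in dry aliquots under inert gas at -20 °C. Otherwise, treat the old material with a few equivalents of TCEP and desalt before coating.
- The washes may leave varying amounts of free PNIPAM, which feeds cluster growth. Fix the volume left over each pellet and spin at 15 to 20 °C, since a warm centrifuge can collapse the coating.
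- Salt or heating may vary, and clusters keep growing while hot. Use one salt stock, one gold concentration set by absorbance, and a preheated holder with a fixed reading time, say ten minutes.

Before making more, run three aliquots of one existing batch through an identical heating cycle. If they disagree, fix the assay first. If they agree, have each student coat the same gold with old and fresh polymer in duplicate, sharing water and salt stocks and using the same overnight coating time. For those eight tubes, record the hot size and the ratio of absorbance at 650 and 520 nm before heating and 30 minutes after cooling.

Failures that follow the bottle implicate the polymer, while failures that follow a student call for watching both preps side by side. If only one student's old-polymer tubes fail, both matter, which would explain the unhelpful notebooks. If everything works, adopt that protocol.

Should all groups still scatter, try water from the old lab, then a third wash, then two to three times more polymer. Keep a good batch refrigerated as a reference for each run.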